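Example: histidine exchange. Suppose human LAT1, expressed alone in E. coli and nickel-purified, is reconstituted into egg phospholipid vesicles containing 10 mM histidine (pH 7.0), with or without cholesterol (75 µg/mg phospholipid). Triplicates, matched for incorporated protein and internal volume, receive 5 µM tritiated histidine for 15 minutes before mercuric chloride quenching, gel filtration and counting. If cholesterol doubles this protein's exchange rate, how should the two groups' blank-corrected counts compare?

LAT1 is an antiporter that admits one external histidine for each internal one it releases. It carries out transport itself, while its usual partner, 4F2hc, chiefly helps it reach the cell surface. Here, labelled histidine enters a pool 2,000 times more concentrated than the outside solution, so it is greatly diluted and initially has little chance of leaving again. Mercuric chloride stops the exchange, gel filtration removes external label, and blank subtraction leaves the counts due to transport.

Counts follow rate only while uptake is well short of isotopic equilibrium, so it is worth asking whether 15 minutes is too long. A vesicle 100–200 nm across holds roughly 3,000–25,000 histidine molecules at 10 mM. A transporter would need to sustain several to tens of exchanges per second to turn over that pool in the time allowed. That would be fast for reconstituted LAT1 supplied with only 5 µM substrate, below its half-saturating concentration. Modest curvature would also matter little: if the slower group reached a tenth of its plateau, a doubled rate would still give 1.9 times the counts.

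With incorporated protein and internal volume matched, the cholesterol vesicles should therefore give about twice the blank-corrected counts, or slightly less. For illustration, 1,000 net counts per minute without cholesterol would correspond to about 2,000 with it.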